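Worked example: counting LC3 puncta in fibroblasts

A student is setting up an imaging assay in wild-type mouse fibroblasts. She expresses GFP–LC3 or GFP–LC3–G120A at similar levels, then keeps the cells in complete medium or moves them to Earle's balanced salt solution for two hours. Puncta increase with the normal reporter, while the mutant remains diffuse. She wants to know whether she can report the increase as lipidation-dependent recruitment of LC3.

She can. A diffuse mutant calls for more work when an unfamiliar stimulus draws LC3 to membranes by an unknown route. In that case, endogenous lipidated LC3 may conceal the mutant's ability to be recruited, and both reporters should be examined in ATG5-knockout cells before a requirement is claimed.

Two hours in balanced salt solution, however, is ordinary starvation. It is well established that LC3 joins starvation-induced autophagosomes through lipidation, so a knockout line is unnecessary. Here G120A serves its usual purpose of showing that the added puncta are unlikely to be aggregates of overexpressed reporter.

The analysis follows the normal procedure. She should apply the same detection threshold to all images, count puncta per cell, and subtract the fed mean from the starved mean for each reporter. She should then summarize those differences across independent experiments. An increase confined to normal GFP–LC3 can be reported as lipidation-dependent recruitment. A claim about autophagic flux would additionally need a comparison with and without a lysosomal inhibitor.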